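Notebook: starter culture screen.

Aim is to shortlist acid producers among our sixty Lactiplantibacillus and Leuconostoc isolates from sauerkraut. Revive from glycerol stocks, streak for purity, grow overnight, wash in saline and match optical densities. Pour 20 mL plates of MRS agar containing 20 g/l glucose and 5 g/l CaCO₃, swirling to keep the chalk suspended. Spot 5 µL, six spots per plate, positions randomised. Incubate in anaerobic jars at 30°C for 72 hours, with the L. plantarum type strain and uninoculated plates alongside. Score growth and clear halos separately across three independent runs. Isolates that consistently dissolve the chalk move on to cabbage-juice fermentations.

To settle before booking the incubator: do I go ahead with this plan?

Thinking through the cells' journey, I see them leave an acidic overnight culture, spend a short while in saline and land on rich medium at 30°C. Both genera should tolerate the wash and the air exposure during spotting, and both should grow in the jars. As they ferment glucose, acid spreads outward and dissolves the chalk. Some Leuconostoc may stop growing before 72 hours, but the halo records acid already made, so their condition at scoring matters little.

I wonder whether the chalk could hide the weaker producers. It is about 50 mM, needing at most roughly 100 mM acid to dissolve, while glucose is about 110 mM. Lactiplantibacillus can make close to two lactates per glucose, and Leuconostoc about one. Clearing only has to be local, and glucose diffuses in from the surrounding agar, so both should manage it. Leuconostoc will probably give smaller halos, which would bias a ranking by diameter, but the criterion here is consistent clearing, with growth scored separately.

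Could chalk disappear without acid from the isolate? MRS is mildly acidic and the jar may contain added carbon dioxide, but these would act across the plate and show up in the uninoculated controls. Swirling deals with settling. Strong halos might meet by 72 hours, although six spots leave reasonable space, and randomised positions make it unlikely that an isolate would repeatedly borrow a neighbour's clearing.

Most of these isolates may pass, since both genera are acid producers. That would make the shortlist long without making it wrong. Performance on buffered MRS also won't establish how quickly they acidify cabbage, but the juice fermentations are there to test that.

I would book the incubator and go ahead as planned. I'm fairly confident that the risk of misclassifying isolates is low for this first qualitative screen.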